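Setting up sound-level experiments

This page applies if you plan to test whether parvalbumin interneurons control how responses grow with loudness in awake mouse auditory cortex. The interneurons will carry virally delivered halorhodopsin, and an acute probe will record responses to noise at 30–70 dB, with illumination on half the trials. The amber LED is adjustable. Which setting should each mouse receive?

1. Record spontaneous and noise-evoked activity before illuminating, because interleaved controls share any lasting change.
2. Begin with faint pulses in silence, stopping at the first clear firing increase. Brightness alone does not measure suppression.
3. Skip full power, since strong silencing can abolish sound responses and leave cortex persistently bursty.
4. Recheck unlit firing, bursts and responses after calibration and at the close. The warning rests on one unquantified observation, and outcomes vary across labs.
5. If these remain different from step 1, reject the subsequent data and first try less light in an unexposed animal.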